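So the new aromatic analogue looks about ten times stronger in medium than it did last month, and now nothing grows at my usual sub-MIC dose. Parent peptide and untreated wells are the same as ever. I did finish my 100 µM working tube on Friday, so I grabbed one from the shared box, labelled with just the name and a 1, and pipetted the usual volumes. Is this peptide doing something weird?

Probably not. I'd bet that the 1 means 1 mM, and you picked up a stock ten times stronger than your 100 µM working tube. That would explain the size of the shift, the lack of growth at your usual dose, and the unchanged parent and controls.

The label could also mean 1 mg/ml, which is about 330 to 670 µM for a peptide of 1.5 to 3 kDa, or simply tube or batch 1. Ask whoever made it or check the stock records, then confirm it:

- The quickest check is A280 against the matching solvent, provided the analogue contains tryptophan or tyrosine. Allow 5,500 per M per cm for each tryptophan and 1,490 for each tyrosine. With one tryptophan, a tenfold dilution of a 1 mM stock reads about 0.55 at a 1 cm path, versus 0.055 if the tube is 100 µM.
- If it has neither residue, compare its HPLC peak area at 214 nm with a freshly prepared solution of the same analogue.
- If it is 1 mM, dilute 10 µl into 90 µl of your usual diluent and run a twofold series beside the undiluted tube. The diluted one should give last month's MIC.

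Find out what it's dissolved in, too. Concentrated stocks of aromatic peptides are often made in DMSO, which could add to the inhibition at your usual volumes. Keep that at or below 1% and include a matching solvent control.

If the tube really is 100 µM, your old one may have been weak through sticking, aggregation or a dilution error. In that case, or if nobody can identify the shared tube, make a fresh measured stock from powder and use that as your reference.

Keep the surprising results, since they should be usable once you correct the doses, provided the solvent was harmless. Before the tube goes back, get it relabelled with concentration, units, solvent, date and initials.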